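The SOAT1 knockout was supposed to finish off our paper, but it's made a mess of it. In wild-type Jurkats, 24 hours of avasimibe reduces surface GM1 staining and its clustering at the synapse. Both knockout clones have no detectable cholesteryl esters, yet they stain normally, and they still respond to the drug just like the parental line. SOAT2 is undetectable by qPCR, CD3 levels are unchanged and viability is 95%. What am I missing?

Avasimibe is most likely changing GM1 staining independently of SOAT1, and my first suspect is glucosylceramide synthase (GCS), which makes GM1's precursor. Avasimibe can suppress GCS in activated primary CD4 cells, though that needs checking in Jurkats. Adaptation might explain the clones' normal staining, but not their intact drug response, and the absent esters argue against residual SOAT1 or compensation by SOAT2.

To test it, treat parental cells and both clones with about 0.1 to 10 µM avasimibe for 24 hours, alongside pactimibe, a SOAT inhibitor that spares GCS, and the selective GCS inhibitor eliglustat. Measure GM1, hexosylceramide and ceramide in all three lines and esters in the parent. A GCS block should lower hexosylceramide, with or without raising ceramide. If eliglustat mimics avasimibe while pactimibe depletes esters but leaves GM1 alone, favour GCS, and confirm with an NBD-C6-ceramide activity assay or GCS knockout. Matching D-PDMP isn't enough, as it has its own off-target effects. If pactimibe lowers GM1 only in the parent, revisit adaptation with an acute SOAT1 knockout in a bulk population.

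The alternatives are redistribution of GM1 away from the surface and interference with staining. Compare intact and permeabilised cells after 15 minutes, 4 hours and 24 hours. Lower surface signal with a preserved total suggests trafficking, while a slow fall in both suggests less GM1, which LC-MS can confirm. An immediate drop points towards a direct membrane or probe-binding effect.

If you use cholera toxin B, do the surface stain on ice and fix conjugates before staining, because the toxin itself clusters GM1. Also express synaptic signal relative to the rest of the same cell's membrane, since dimmer cells can look less clustered. Your two phenotypes may be one.

For the paper, keep the knockout and report that avasimibe reduces surface GM1 independently of SOAT1 in Jurkats. You don't need the real target to say that, but do run your main functional assay in the clones before rewriting, as that effect could still depend on SOAT1.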